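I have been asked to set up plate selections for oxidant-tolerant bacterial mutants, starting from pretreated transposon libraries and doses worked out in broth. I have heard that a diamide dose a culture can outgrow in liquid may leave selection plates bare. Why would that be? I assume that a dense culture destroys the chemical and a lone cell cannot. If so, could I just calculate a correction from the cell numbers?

I can rely on the effect in heat-shocked *Bacillus subtilis* DB430 ΔlipA libraries. They yield no colonies within 40 hours on LB-kanamycin agar at a fifth of the diamide dose that only delays the unshocked parent in broth.

My explanation is less secure. A broth culture probably does consume the diamide, and diffusion through agar may keep replacing what scattered cells remove. But the cause has not been established, and heat shock, kanamycin or the smaller inoculum could be responsible instead. That gives me no basis for a calculated correction, and I don't know the ratio for other strains or oxidants.

A direct calibration works whichever explanation holds. I will pour fresh selection plates in twofold steps from the broth dose to about a thirtieth of it, plus an oxidant-free control. Each gets my real library, pretreatment, antibiotic and inoculum, with readings at 16, 24 and 40 hours.

An empty control means fixing viability. Growth only on the control means going lower, overgrowth everywhere means going higher, and an abrupt jump means testing between doses. Once a dose gives sparse, discrete colonies, I will screen at it.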